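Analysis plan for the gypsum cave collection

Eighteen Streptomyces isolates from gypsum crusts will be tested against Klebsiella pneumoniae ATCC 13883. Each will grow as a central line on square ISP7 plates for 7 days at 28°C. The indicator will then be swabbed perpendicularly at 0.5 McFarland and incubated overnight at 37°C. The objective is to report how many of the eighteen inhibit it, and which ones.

The primary outcome will be inhibition at any position on the indicator streak. Clearance at the producer's edge is insufficient as an outcome, because on ISP7 this strain grows close to some cave Streptomyces while being partly or completely suppressed at a distance. Counting only edge gaps would classify those isolates as negative.

The reference will be an inactive isolate on ISP7, incubated and swabbed alongside the test plates. The reader will compare the full length of each streak with this reference. For every affected zone, the reader will record its start and end in millimetres from the producer, and whether growth is absent or impaired.

Ambiguous results will be repeated with the control, using replicate streaks swabbed both toward and away from the producer. Inhibition recurring at the same distance, with even control growth, will count as positive. Patches that track the swab stroke, occur in controls or do not recur will prompt correction of the inoculation or plates and a retest.

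The reported total will include every isolate with adjacent or distant inhibition, even where its edge gap is 0 mm.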